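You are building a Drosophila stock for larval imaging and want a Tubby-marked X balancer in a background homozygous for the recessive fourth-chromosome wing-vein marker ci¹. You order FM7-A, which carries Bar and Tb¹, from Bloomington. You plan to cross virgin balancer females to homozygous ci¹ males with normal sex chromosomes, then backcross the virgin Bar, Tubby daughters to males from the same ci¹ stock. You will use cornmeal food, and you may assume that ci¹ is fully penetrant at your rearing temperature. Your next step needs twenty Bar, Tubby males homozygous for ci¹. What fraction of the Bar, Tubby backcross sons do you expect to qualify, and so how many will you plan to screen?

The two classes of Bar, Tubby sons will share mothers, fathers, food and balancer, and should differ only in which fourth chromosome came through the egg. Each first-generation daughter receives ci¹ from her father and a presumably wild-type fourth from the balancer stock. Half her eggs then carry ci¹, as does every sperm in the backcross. Counting gametes does not establish the ratio among living sons, however. To get one half, we must also assume that the balancer is a self-contained X and that its stock's fourth chromosome is dispensable. That is normally sound, and reasoning from the stated genotype gives no hint that it fails here.

It took experiments to indicate otherwise, and the data are still sparse. In FM7-A, essential material from the X, including its tip, has been translocated onto an unmarked fourth chromosome. Of our two classes of sons, the one inheriting that fourth is viable but carries ci⁺. The one inheriting ci¹ from both parents has no copy of the X tip and dies. The sign in a trial backcross would be interrupted veins in some Bar, Tubby females and in essentially none of their Bar, Tubby brothers.

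The expected fraction is effectively zero, so even a much larger screen risks yielding nothing. Switch to a different X balancer with a larval marker, such as fluorescent FM7c, and make sure a trial vial gives ci balancer males before collecting your twenty.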